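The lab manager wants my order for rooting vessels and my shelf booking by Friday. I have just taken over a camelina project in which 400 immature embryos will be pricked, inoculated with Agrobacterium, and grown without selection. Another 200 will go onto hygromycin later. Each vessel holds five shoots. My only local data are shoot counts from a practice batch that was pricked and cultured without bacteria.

The order depends on shoots per embryo, and the practice batch may badly understate that. I would normally shave something off for infection, but inoculating pricked camelina embryos can more than double their output, although inoculating intact ones does little. Even the undiscounted count could leave half my shoots without vessels.

For Friday, I will allow three shoots per embryo. That makes 400 × 3 = 1,200 shoots, or 240 vessels and the shelves to hold them. The allowance rests on little evidence, so I will check it with our line and strain:

1. I will excise mid-walking-stick embryos, 1.2–1.6 mm long, at 12–14 days after pollination and pre-culture them for three days.
2. I will give three dishes of 20 each to no treatment, inoculation, pricking, both, and pricking with mock inoculation. The group receiving both matters most.
3. I will prick hypocotyls three to five times with a 0.3 mm needle just before immersion in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone.
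4. I will apply 450 mbar for three minutes, vent slowly, wait twelve minutes, blot, and co-cultivate in darkness at 21°C for 48 hours.
5. I will allow four weeks for initiation, two for elongation, and four for rooting, all with 150 mg/L Timentin and no hygromycin.
6. I will calculate shoots per starting embryo by dish and see whether inoculation adds more with pricking than without it.

My revised vessel count is 400 times the combined yield, divided by five. I will recount during elongation before pouring anything.

The hygromycin batch needs its own budget, without the multiplier. With two weeks at 50 mg/L, two at 25 mg/L, and then none, I can pencil in roughly 30 PCR-positive plants. I may need to house and screen four to ten regenerants for each.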